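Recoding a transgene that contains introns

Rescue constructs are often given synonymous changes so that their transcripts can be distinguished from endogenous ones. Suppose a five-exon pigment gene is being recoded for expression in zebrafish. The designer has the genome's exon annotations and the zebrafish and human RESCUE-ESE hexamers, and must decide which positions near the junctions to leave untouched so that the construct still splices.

Verify the motif list before letting it decide which bases to protect. Check whether it is A-rich and C-poor, like many confirmed enhancers. Then rank-correlate each amino acid's codon enrichment in the list with its slope of frequency against junction distance across the genome, requiring a negative value.

The native zebrafish list is mostly C-rich and favours junction-avoided amino acids, so relying on it could leave real enhancers unprotected. Because fish junction trends mirror mammalian ones, preserve matches to the shared and human hexamers once they pass the same check. Their performance in fish is uncertain, so confirm splicing by RT-PCR.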